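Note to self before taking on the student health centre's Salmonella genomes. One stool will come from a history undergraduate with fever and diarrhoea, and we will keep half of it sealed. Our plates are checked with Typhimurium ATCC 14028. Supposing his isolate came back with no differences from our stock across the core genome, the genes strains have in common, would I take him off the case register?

I wouldn't, because patients with no known laboratory contact often yield identical core genomes in this particular lineage. Descendants living outside laboratories are the best guess as to why.

I'll check who handled the control alongside his stool, ask about his exposures and look for acquired genes. Rerunning our isolate can't exclude earlier contamination, so the sealed half goes to a laboratory without the strain. Regrowth verified by sequencing makes it real, while no growth after shared handling means auditing our batch. Unless independent evidence indicates contamination, he stays registered provisionally.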